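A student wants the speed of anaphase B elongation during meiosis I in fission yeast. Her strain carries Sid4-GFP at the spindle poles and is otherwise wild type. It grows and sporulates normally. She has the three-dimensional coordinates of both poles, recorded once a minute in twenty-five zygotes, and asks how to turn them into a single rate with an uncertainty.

Pole movement reflects motor activity, so a tag on a motor can distort meiosis I speeds even when sporulation looks normal. Her GFP sits on a pole protein and every motor is native, so the standard calculation applies.

Each frame supplies two positions, giving length L = √(Δx² + Δy² + Δz²). Shared drift cancels in the subtraction. Steady elongation implies L(t) = L₀ + vt, so v is the slope of a line fitted between the plateau's end and the end of elongation. Fit each zygote separately, then report the mean slope and its confidence interval.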